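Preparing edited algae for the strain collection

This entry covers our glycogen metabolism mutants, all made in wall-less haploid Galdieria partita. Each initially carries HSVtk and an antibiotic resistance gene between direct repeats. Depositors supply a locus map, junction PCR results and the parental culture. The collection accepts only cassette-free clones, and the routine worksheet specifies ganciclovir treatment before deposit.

A hurried reviewer might reject the worksheet because ganciclovir performs poorly in a related alga, and so discard a working procedure. That weakness concerns Cyanidiococcus expressing CAT–HSVtk, for which 5-fluoro-2′-deoxyuridine is the appropriate drug. These mutants are Galdieria partita, so follow the worksheet.

1. Subculture into antibiotic-free acidic medium, because cells that loop out the cassette also lose resistance.
2. Add ganciclovir at the laboratory's validated concentration. HSVtk makes it lethal to cells retaining the insert. Titrate again if the background or medium has changed.
3. Maintain treated and untreated cultures of both mutant and parent. These distinguish selective killing from general toxicity or a poor inoculum.
4. Wait for regrowth after the mutant culture declines, since only a few cells will have recombined.
5. Purify individual clones so that the deposit has one genotype.
6. Require an excision-sized band with flanking primers, no band with cassette primers, and restored antibiotic sensitivity. These checks exclude survivors that merely acquired a defective HSVtk.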